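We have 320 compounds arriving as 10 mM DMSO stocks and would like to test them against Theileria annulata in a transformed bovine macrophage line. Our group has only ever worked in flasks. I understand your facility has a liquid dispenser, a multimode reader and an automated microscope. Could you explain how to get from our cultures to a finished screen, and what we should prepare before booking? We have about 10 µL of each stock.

I'd develop a 96-well imaging assay, then bring it here for a pilot. Compounds can reduce parasite load while host cells keep growing, so viability on the reader can miss hits.

- Check for mycoplasma, then titrate 2,000 to 20,000 cells per 100 µL in imaging plates, choosing a density still subconfluent at 48 hours.
- Fix and stain with DAPI and a parasite nuclear marker such as anti-H3K18me1. Count host cells and parasite nuclei per cell (at least 50 cells per well).
- Pilot plates of DMSO versus 50 ng/mL buparvaquone, aiming for Z′ above 0.5.
- Dispense 2 µL of each stock through an intermediate dilution in medium to 10 µM (0.1% DMSO). Screen for 48 hours in three separate runs. With controls and medium-filled edges, that's seven plates per run.
- Call hits on parasite counts, say three standard deviations below DMSO. Confirm by dose response and in another infected line, and counterscreen uninfected bovine cells for toxicity.

Before booking, send us your plate maps, growth data, trial staining and biosafety approval.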